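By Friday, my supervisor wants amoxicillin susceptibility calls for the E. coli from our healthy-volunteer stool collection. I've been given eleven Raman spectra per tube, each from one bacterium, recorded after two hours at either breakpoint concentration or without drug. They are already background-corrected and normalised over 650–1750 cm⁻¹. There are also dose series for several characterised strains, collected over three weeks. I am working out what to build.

What would a susceptible tube actually look like? If the dose is close to its MIC, perhaps only half the bacteria will have changed. Some could be brighter at 783 and 1574 cm⁻¹ and dimmer at 1443 cm⁻¹, with others showing the inverse pattern. Added together, they would resemble the control, and I would wrongly write "resistant".

I therefore want a model that recognises departure from normal in either direction, which a single plane cannot do. A support vector machine with a radial kernel can enclose the unchanged cluster.

Its inputs will be individual spectra minus the average of their own strain's untreated cells that day. Susceptible reference strains supply the labels: "no effect" without drug and "effect" at or above the MIC. Tuning stays inside the training folds.

Six votes out of eleven will decide each tube. "Effect" at the susceptible breakpoint gives a susceptible call, while "no effect" at the resistant breakpoint gives a resistant one. Anything else I'll flag.

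Performance across diverse isolates is uncertain, so first I'll test by leaving out whole strains and days.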